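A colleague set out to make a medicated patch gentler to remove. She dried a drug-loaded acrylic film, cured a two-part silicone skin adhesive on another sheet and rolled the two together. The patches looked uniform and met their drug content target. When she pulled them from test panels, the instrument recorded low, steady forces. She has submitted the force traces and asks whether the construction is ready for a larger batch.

Peel traces arise from whichever interface gives way first. Cured silicone can hold weakly to acrylic, so these low forces may describe the patch splitting while its silicone stays on the panel. She should inspect the panels and remake the patches by curing liquid silicone on the matrix itself, which probably lets it anchor before crosslinking.

The matrix must be uniform and contain less than 1% solvent for a reliable cure. She should mix the silicone 1:1, remove air and coat the cooled film within the pot life. A suitable target is 15–20 mg/cm², since 10 mg/cm² leaves little margin against separation. The mass difference between coated and uncoated discs, divided by their area, confirms the amount. She can then try 100 °C for 10 minutes and add a polyethylene liner afterward.

Evidence for the lamination problem is qualitative and limited to one material pair, so peeling both constructions side by side is worthwhile. Scale-up should wait for clean removal and acceptable drug content and release after heating.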